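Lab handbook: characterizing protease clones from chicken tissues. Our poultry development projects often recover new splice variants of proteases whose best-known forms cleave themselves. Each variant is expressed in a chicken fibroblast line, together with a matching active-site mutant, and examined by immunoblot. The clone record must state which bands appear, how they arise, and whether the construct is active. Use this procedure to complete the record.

Do not assume that the mutant will run as one intact band. Its mutation removes only the cutting that it performs itself. Fibroblast proteases can still reach its cleavage sites, and splicing may alter the rate of autolysis, so active and inactive constructs can look much alike.

1. Trace any claim that a band is autolytic. Look for an inactive mutant of the same isoform in the same cell type, because such labels are sometimes passed along untested.

2. Write down self-cleavage and cleavage by other enzymes as separate routes, and remove only the first when predicting the mutant. This step matters most. For an untested variant, sketch both a largely intact mutant and one resembling the wild type. Where autolysis is known to dominate, expect the intact form.

3. Run empty vector, wild type and mutant together at matched times, since expression changes after transfection. Collect attached and floating cells separately. An active protease may detach its host cells, making its protein seem to disappear.

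4. Lyse a parallel sample directly in denaturing buffer. Bands found only after gentler extraction probably formed in the tube.

5. Using unsaturated exposures, calculate cleaved fraction = fragment signal / (fragment signal + full-length signal). This allows comparison despite unequal loading. Record fragments missing from the mutant as dependent on the construct's activity. An unchanged fraction points to other proteases, while a partial decrease suggests both routes.

6. Assay activity independently, preferably by substrate cleavage. Fragments do not prove activation, and similar lanes do not show that mutagenesis failed. Note cell numbers and detachment too, since similarly processed constructs can affect cells very differently.

7. State the limits in the record. One antibody and transient overexpression give only a partial view, and cleavage by another protease remains an inference until that enzyme is identified.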